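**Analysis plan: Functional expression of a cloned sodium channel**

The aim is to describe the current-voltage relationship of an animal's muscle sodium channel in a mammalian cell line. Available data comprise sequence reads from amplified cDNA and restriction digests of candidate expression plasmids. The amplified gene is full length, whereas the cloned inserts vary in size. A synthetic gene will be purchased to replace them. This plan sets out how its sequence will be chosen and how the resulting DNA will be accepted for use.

**Design.** We will select for maximum nucleotide divergence from the native gene. A default codon-optimized order is insufficient assurance, since genes that rearrange in E. coli may continue to do so after being tuned for expression. Working from the direct cDNA reads, we will assign every residue its most dissimilar synonymous codon. We will then eliminate repeats, promoter-like motifs, extreme GC stretches and consecutive rare codons.

**Selection.** Candidates must translate to exactly the native protein. They will be ranked by identity, defined as matching bases divided by coding length, and the lowest practical candidate will be synthesized without vendor adjustment. We set no pass mark because none has been established.

**Acceptance.** Precedent is limited to closely related poison frog channels, so stability will be tested directly. The plasmid must survive regrowth unchanged, and each preparation for transfection must pass digestion and complete sequencing.

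**Interpretation.** Peak current divided by cell capacitance will be compared with that of mock-transfected cells. Low current density alone will not be taken as evidence of rearrangement.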